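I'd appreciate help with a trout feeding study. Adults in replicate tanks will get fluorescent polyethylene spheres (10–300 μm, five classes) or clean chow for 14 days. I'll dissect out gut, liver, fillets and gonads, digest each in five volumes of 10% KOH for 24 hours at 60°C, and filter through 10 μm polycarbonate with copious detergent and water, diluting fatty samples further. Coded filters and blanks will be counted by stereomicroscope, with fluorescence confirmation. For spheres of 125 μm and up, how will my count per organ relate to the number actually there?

A sphere present at dissection must stay with its organ, survive digestion, reach the filter and be recognised.

At dissection, the main alternative route is from gut contents onto tools and other tissues. A few transferred spheres could matter because true counts outside the gut are probably near zero at this size, and blanks may miss that transfer. Removing the gut intact and using clean tools for each organ makes this unlikely.

During digestion, chemical loss is implausible. Polyethylene has no hydrolysable backbone bonds, and 60°C is well below its melting range. A 125 μm sphere would have to lose over 90% of its diameter to pass a 10 μm pore. Dye embedded in the polymer is largely protected, so modest fading should not hide such large particles.

At transfer, spheres may float with fat, cling to glass or become covered by soap residue. This would matter if the surface layer were discarded or the filter clogged, but the whole digest is filtered, with detergent, copious rinsing and extra dilution for fatty samples. Alkali can attack polycarbonate, but brief, diluted contact will not enlarge pores twelvefold. The retained spheres are then readily visible under a stereomicroscope.

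For spheres of 125 μm and up, the count should closely match the number present, with a small shortfall from handling, roughly 10% or less. Spiking fatty tissue before digestion would quantify that. Repeated zeros in liver, fillet or gonad can be read as absence or great rarity, while gut counts include unabsorbed spheres in transit.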